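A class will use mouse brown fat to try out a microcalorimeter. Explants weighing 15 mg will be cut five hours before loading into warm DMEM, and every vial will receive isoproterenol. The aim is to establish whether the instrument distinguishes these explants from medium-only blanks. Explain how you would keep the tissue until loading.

**Model answer.** The conventional choice is preservation buffer on ice, which raises the question of whether stored material still does what fresh material does. Cold can remove sensitive functions, as with certain small viruses of marine microbes that reportedly lose infectivity on freezing. It misleads, however, only if the conclusion depends on the function lost.

In mouse brown fat, ice can halve basal heat despite rewarming, while stimulated output stays about the same. A study of baselines or fold responses would therefore need a hold in nutrient-containing DMEM at 37 °C, for up to six hours.

Here every explant is stimulated and compared only with blanks. The baseline may well fall, but it never enters the answer. I would use ice-cold BIOPS buffer as usual, transfer to DMEM, add isoproterenol just before sealing, and equilibrate for about 45 minutes before reading.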